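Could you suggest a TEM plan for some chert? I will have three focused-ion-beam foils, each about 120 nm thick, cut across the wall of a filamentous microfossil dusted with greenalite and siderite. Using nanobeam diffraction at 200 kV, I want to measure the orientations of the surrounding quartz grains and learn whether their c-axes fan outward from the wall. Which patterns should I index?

Most people would index the first low-dose pattern, and you should too. That choice becomes risky when the target is an enclosed iron mineral, because quartz spots can be mistaken for the inclusion's. Letting them fade under the beam can then help. Your target is the quartz itself, so fading would permanently erase your signal.

Focus away from the wall, record each grain at low dose, and note its position and the stage tilts. Correct for rotation between image and pattern. Index those first patterns as quartz and plot the c-axes against the wall normal.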